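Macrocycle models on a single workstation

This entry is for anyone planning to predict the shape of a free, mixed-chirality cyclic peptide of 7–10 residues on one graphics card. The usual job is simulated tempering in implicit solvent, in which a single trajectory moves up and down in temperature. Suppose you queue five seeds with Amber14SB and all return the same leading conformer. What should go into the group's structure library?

Filing that conformer as converged could put a reproducible but non-native structure in the library. With these peptides, seeds of one protocol agree more closely than separate protocols do, and runs that share a barrier can match without reaching equilibrium.

1. Run tempering with both Amber14SB/GBN2 and Amber96/OBC, because torsion parameters affect escape from wrong basins. Use 10 μs, eight temperatures from 300 to 500 K, and exchanges every 6 ps.
2. Run replica exchange with both force fields in OBC, because changing only the sampler can change the favored structure. Use eight replicas from 300 to 455.5 K, 1 μs per replica, and exchanges every 1 ps.
3. Cut the first 10% to reduce dependence on the starting coordinates.
4. Concatenate the same number of 300 K frames per protocol, so that five seeds do not get five votes. Wrong basins usually differ between protocols and are diluted here.
5. Align, reduce to backbone principal components spanning 80% of the variance, and apply HDBSCAN, so that clusters reflect the main ring motions.
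6. Deposit the top cluster's centroid, since it is near-native for most such peptides.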